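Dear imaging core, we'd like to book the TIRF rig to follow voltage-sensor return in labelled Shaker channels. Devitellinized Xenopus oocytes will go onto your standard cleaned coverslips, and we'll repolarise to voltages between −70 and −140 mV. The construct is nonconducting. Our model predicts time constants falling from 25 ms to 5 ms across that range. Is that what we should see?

Large ionic currents won't spoil your clamp, since the channels don't conduct.

Even a silent membrane must be charged, however, and you'll be viewing one that is largely walled off from the bath. Restricting the current's path puts a floor under how quickly any voltage-driven signal can change. Oocytes seal to our glass, so expect your time constants to run long and level off, perhaps around 10 ms or more. That could pass for a voltage-independent step in gating.

Please let us support the membrane on a hydrated, conductive polymer film, thin enough for evanescent illumination. The aim is a saline-filled space, which an antistick protein scarcely provides. We'd use 750 kDa polyethylenimine, which cushions the cell despite resembling adhesive polycations. It goes on at about 8.6 mg/mL in saline for 30 minutes, followed by copious saline rinses. Bring spare oocytes so that we can time the underside with di-8-ANEPPS, looking for about 1 ms, and plan to verify your fastest rates with cut-open fluorimetry.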